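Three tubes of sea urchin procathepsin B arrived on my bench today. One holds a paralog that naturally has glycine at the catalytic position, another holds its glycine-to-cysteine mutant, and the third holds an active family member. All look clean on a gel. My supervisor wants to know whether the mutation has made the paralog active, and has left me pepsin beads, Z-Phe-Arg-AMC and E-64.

The glycine version has to be my benchmark. I am tempted to count only the signal that E-64 removes, but fixing one residue leaves the rest of a diverged binding cleft unchanged. Real activity might survive even 100 µM inhibitor, and a probe might miss it too.

I also cannot activate in the morning and read after lunch, because the mutant may eat itself. I will have the plate ready first. Then I will expose both versions to the beads at pH 4 and room temperature, withdrawing samples every minute at the start. Each gets 10 µM pepstatin A, a quick spin and an immediate read with 25 µM substrate and 2 mM DTT, across several pH values.

I will call it rescued if initial rates reproducibly climb with processing and dose while the parent and a beads-only mock remain flat. Then I will confirm protein cleavage under pepstatin, check that processed parent survived, and repeat with new material.

Little is known about how common resistance is, so I will titrate E-64 against equally aged vehicle controls simply to describe this enzyme.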